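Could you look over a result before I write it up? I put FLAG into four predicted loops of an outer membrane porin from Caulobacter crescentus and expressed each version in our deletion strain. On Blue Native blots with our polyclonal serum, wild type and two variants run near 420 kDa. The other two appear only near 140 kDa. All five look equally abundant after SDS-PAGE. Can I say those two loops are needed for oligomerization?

For now, say only that the complex was not detected. A polyclonal can recognize a small form yet overlook the same mutant's assembled porin, and equal denatured signals say nothing about native epitope exposure.

First, verify detergent solubility and membrane delivery, using fractionation and protease accessibility with a periplasmic integrity control.

Next, split each extract between two native blots, one for serum and one for anti-FLAG. Include wild type, the deletion strain, and a functional FLAG variant. Titrate both antibodies and take several exposures, since native blots may need far more antibody. A specific 420 kDa band on either establishes some assembly.

Test function even if both are blank there, because anti-FLAG can also miss complexes. Collect at least 100 bilayer insertions per variant across three or more membranes, with deletion-strain fractions as background, and look for the wild-type conductance class. This reflects assembly only if conductance depends on oligomer size. Add complementation at native expression.

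Claim impaired assembly or stability only where both probes show only smaller forms and function changes to match. Even then, the insertion could act indirectly.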